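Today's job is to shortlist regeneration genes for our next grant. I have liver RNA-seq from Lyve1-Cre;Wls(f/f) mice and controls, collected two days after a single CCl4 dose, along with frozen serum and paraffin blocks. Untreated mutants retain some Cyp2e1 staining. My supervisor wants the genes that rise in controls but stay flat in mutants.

Those genes might stay flat because nothing died. Prior endothelial Wls loss can prevent detectable CCl4 injury even where Cyp2e1 still stains. Other zonation mutants sustain reduced or unchanged damage, so markers cannot settle this. Before ranking anything, I will assay the serum for ALT/AST and score necrosis in both genotypes against their own baselines. If the mutants escaped injury, my list cannot identify Wnt-dependent repair genes. I would then request a Cdh5-CreERT2 cohort given CCl4 first and tamoxifen afterwards, with comparable day 2 injury confirmed before sequencing.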